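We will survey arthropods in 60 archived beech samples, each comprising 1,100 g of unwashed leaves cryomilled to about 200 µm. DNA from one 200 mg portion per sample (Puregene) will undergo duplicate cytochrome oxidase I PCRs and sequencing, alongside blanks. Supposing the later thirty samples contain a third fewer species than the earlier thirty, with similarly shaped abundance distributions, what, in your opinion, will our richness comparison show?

A 200 mg portion is only one part in 5,500 of each sample, so trace arthropod DNA could be missed by chance. The portion is taken after milling, however. At 200 µm, it holds roughly tens of thousands of particles from throughout the sample, plus finer debris. Grinding disperses tissue, frass and surface deposits, and COI occurs in many copies per cell. Well-represented species should therefore be recovered consistently, while the faintest traces will come and go. Duplicate PCRs cannot restore DNA absent from the portion, so absolute richness will be underestimated.

To erase the decline, though, the fraction of species detected would have to be half as high again in the later samples. With identical processing and similarly shaped abundance distributions, that is unlikely. As an illustration, 70% recovery turns 90 and 60 species into 63 and 42, preserving the ratio.

A related concern is that each species in a poorer community takes a larger share of the reads and passes detection thresholds more easily. This could narrow the gap somewhat, but would hide it only if sequencing were so shallow, or filtering so severe, that the count was largely capped by the method.

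The comparison should show clearly lower richness in the later thirty samples, by roughly a third or slightly less, when compared at adequate and equal read depth. Subsampling will add scatter and omit some rare species from both periods without changing that conclusion.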